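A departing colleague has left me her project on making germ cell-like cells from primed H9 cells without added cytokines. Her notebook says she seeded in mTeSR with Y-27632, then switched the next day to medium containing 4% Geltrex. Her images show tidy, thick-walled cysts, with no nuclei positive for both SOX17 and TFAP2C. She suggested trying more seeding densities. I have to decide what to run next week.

Those tidy cysts look like the epiblast-like tissue expected when the matrix arrives a day after seeding. A density series is unlikely to help, because the delay itself changes fate. An early overlay lets amnion-like cells arise and recruit their neighbours into the germ lineage.

So I will separate adding matrix from removing ROCK inhibitor. After coating with 1% Geltrex for an hour at 37°C, I will plate 30,000 single cells/cm² in mTeSR with 10 µM Y-27632. Two hours later, I will gently switch to cold-mixed 4% Geltrex in mTeSR, still with 10 µM Y-27632. The inhibitor comes out 24 hours after plating, and the overlay gets renewed daily.

On day 3, I hope to see mostly irregular cysts, but my real measure is the share of all cells co-staining for TFAP2C, SOX17 and NANOG. A few percent would be normal. Two hours is not a proven optimum, so I will include wells overlaid at 12 and 24 hours to check the effect with our Geltrex lot.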